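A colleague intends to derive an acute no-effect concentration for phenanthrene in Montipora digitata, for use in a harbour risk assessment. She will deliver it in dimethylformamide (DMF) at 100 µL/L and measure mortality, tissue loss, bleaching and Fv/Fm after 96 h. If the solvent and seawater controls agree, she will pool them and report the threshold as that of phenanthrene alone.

Agreement on those endpoints cannot clear the solvent, because they show no detectable effect at 15 times her dose. Yet DMF causes mesenterial filament ejection in at least one clone of this species, probably even below 100 µL/L. Whether it shifts toxicity thresholds is unknown.

Solvent-free dosing is preferable, although stirring in excess solid is unvalidated for something this hydrophobic. She should adopt it if water analyses confirm adequate exposure. Otherwise, she should use minimal, uniform DMF, compare ejection in six fragments per control at 96 h, and withhold pooling if DMF increases it.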